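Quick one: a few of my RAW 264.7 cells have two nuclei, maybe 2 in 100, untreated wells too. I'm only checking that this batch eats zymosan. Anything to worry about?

No, a couple of binucleate cells per hundred is ordinary for RAW 264.7, usually from failed cytokinesis or occasional fusion. Seeing them in untreated wells means the zymosan isn't responsible, so go ahead.

For the uptake check, add about 10 particles per cell, spin them down briefly, and give them 30 to 60 minutes at 37°C. Wash well and score about 100 cells, leaving out the binucleate ones if you're counting particles per cell. A well kept on ice shows you what binding without uptake looks like. RAW cells express little Dectin-1, so if uptake is modest, try serum-opsonised zymosan before blaming the batch. I'd only thaw a fresh vial if large multinucleated cells became steadily more common with passage.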